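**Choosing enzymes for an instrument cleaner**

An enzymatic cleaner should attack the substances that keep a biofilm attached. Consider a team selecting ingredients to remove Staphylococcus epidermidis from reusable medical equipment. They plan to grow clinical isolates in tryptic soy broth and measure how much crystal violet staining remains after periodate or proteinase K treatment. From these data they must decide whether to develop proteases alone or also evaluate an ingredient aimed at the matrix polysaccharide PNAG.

A PNAG-directed ingredient should never be rejected on periodate resistance alone. Some S. epidermidis biofilms depend on PNAG yet withstand periodate, even when a reference biofilm is removed. Because the same matrix can also depend on protein, a response to protease can conceal a second useful target.

The direct test uses dispersin B, which hydrolyzes PNAG. Cover washed biofilms with 200 µl of a 20 µg/ml solution in Tris or water for 30 minutes at 30°C. Rinse and stain them beside enzyme-free wells, which must read well above background. A reduction larger than the variation among replicates demonstrates PNAG dependence. If proteinase K also removes biofilm in parallel wells, the matrix is mixed, even when both effects are partial.

Laboratories disagree about periodate resistance, and some observe none. The team should therefore compare periodate with dispersin B on its own panel, each against its own buffer, with ATCC 35984 and a PNAG-independent biofilm as controls. If dispersin B detaches any target isolate, a PNAG-degrading ingredient belongs in the formulation tests.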